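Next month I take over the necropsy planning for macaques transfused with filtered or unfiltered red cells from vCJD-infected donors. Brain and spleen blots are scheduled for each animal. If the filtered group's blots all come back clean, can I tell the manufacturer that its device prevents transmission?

I can't on that evidence. Blots miss over half of neurologically sick blood recipients, and at least some harbour prions. Whether that happens after filtration is unsettled, so I must check. I'll stain cord for PrP, but most macaques with spinal disease stain negative. I therefore also need records of clumsy hands and weakness, and blinded brain and cord histology, especially for bilateral necrosis-like lesions in brainstem and lower cervical cord. Healthy survivors and age-matched controls given uninfected macaque blood get identical examinations. My verdict waits for all of it.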